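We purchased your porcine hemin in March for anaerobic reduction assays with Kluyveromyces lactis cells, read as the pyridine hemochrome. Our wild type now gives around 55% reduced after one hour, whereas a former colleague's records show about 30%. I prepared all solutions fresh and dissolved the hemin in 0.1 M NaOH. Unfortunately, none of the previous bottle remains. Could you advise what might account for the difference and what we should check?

A difference in workup is more likely than the hemin itself. Compare the pyridine concentration each of you put on the cells, since 40% can make the ferrous signal climb, probably through lysis. Residual glucose and longer waits can also raise the result, while air exposure may have lowered your colleague's. Rescan one sealed extract over 15 minutes, and include cells given hemin only at extraction. If the signal climbs, wash away glucose and extract in 10% pyridine, 0.2 M NaOH for 1 to 2 minutes. Spin, bring the supernatant to 20% pyridine, and read after a short, fixed delay. Confirm stability and recovery for K. lactis.

Next, match the recorded cell density, growth phase, medium and stock age, since older alkaline hemin aggregates and may reduce less readily.

To check the bottle, run a cell-free blank, which should show no ferrous peak, then add dithionite and verify the concentration at 557 nm (34.7 mM⁻¹ cm⁻¹). If the gap persists, compare a second lot and report strains relative to a same-day wild type.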